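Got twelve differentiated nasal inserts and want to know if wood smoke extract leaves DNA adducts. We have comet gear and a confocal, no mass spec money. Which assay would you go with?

I'd use the alkaline comet with hydroxyurea and cytarabine, which trap adduct repair as strand breaks. It is indirect evidence, so report it as consistent with bulky adducts.

Run vehicle and one noncytotoxic extract dose, each with and without inhibitors, in triplicate. Dose apically in a small volume for 24 hours, with inhibitors basolaterally throughout (start at 0.25 mM and 2.5 µM, respectively). The usual fourfold higher levels suit submerged cells but can raise background in differentiated bronchial cultures, and possibly nasal ones. Check the dose and inhibitor activity first in submerged cells, with UVC as a positive control. Then run one vehicle pair of inserts early, and reduce the inhibitors if they push tail DNA above 20 to 30%. Look for a larger inhibitor effect with smoke than with vehicle.

Oxidative damage can contribute too, so add Fpg slides from the same suspensions. Confocal staining with an anti-BPDE-DNA antibody is better if you specifically want PAH adducts, but may miss low levels.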